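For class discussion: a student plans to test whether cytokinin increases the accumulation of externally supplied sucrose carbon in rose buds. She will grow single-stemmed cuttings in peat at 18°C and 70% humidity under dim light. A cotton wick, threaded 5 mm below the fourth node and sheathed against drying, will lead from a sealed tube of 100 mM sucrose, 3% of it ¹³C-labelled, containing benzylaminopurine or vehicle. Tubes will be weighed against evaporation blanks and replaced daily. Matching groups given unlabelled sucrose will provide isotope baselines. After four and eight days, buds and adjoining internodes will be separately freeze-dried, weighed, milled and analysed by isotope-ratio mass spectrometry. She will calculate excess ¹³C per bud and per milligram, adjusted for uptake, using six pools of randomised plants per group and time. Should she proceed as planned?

Three percent label sounds small, so I will work out whether a bud could register it. Suppose, roughly, that a wick delivers 0.1 ml daily. That supplies 10 micromoles of sucrose, containing 120 micromoles of carbon and about 3.6 micromoles of excess ¹³C if the labelling is uniform. A bud weighing 2 mg dry holds around 70 micromoles of carbon. If just a thousandth of the supply stayed there, four days would raise its isotope ratio by nearly twenty parts per thousand, against instrumental precision of about 0.2. Even singly labelled sucrose should be detectable, and the unlabelled groups supply the appropriate baselines.

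Would there be enough tissue? An analysis needs roughly a milligram or less, which pooled buds should provide. I also wonder whether the plant's own sugar would swamp the supply, but dim light limits photosynthesis, and my estimate already allows for almost all the label going elsewhere. Conversely, a few milligrams of sucrose daily, shared with a respiring shoot, seem unlikely to overwhelm the plant. The solution's osmotic pressure is only about 0.25 megapascals, well below that of typical cell sap.

Delivery could slow as the wound seals, or cytokinin could alter transpiration and therefore the dose. Daily weighing against evaporation blanks measures both effects, and she adjusts for uptake. Sheathing limits drying, while fresh tubes and cool conditions restrain microbial consumption. Cytokinin may enlarge buds and dilute their label, but reporting excess per bud and per milligram separates total accumulation from concentration. The internodes help show whether any increase is specific to buds. Some carbon will be respired, which would matter for measuring total import, but her question concerns what accumulates.

I am fairly confident that the remaining risks are small for the question she has posed. The expected signal comfortably exceeds the measurement noise, and the main alternative explanations are already measured within the design. She should proceed as planned.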